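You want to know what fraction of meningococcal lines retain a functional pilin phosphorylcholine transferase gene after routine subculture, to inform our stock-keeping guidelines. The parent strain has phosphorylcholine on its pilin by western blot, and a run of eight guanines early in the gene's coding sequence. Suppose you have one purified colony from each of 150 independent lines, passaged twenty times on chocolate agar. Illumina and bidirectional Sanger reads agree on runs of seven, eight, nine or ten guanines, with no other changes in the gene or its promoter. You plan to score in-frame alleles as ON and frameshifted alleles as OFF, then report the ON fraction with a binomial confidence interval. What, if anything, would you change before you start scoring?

The parent has eight guanines and modified pilin, which anchors eight as the working frame. Runs of seven, nine and ten shift that frame by minus one, plus one and plus two, so only eight should score ON among the observed alleles. With the tract early in the gene, those shifts should remove nearly all of the enzyme.

Miscalled homopolymers could mislead, but runs this short are within reach of both methods, and Illumina agrees with Sanger on both strands. Other inactivating changes in the gene or promoter have already been excluded by the sequencing.

Slippage during transcription or translation might restore the frame in a small share of products, perhaps a percent or less. That could leave a trace of modification, but it would not amount to retaining an intact gene. A useful downstream restart is possible in principle, though nothing here suggests one. Changes in pilin itself could alter a western blot without altering transferase function, so blotting every line would answer a somewhat different question.

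Switching during colony purification is the other candidate. At a plausible rate of one in ten thousand to one in a thousand per division, the roughly twenty-five generations that form a colony would leave at most a few percent of switched cells, too few to change the consensus. Twenty passages provide around five hundred generations, so changes accumulated during subculture should outweigh those from the final step about twentyfold.

A line may be mixed, but one colony picked without regard to phenotype is a fair draw from it. Because the 150 lines are independent, the binomial model holds, with a 95 percent interval of about eight percentage points either way at its widest. That uncertainty is larger than any scoring error I expect. Selection on chocolate agar is part of what the guidelines need to capture.

I would change nothing and score as planned, with eight as ON and the other lengths as OFF. I am confident this estimates the chance that a colony recovered after twenty such passages of this strain retains a functional gene.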